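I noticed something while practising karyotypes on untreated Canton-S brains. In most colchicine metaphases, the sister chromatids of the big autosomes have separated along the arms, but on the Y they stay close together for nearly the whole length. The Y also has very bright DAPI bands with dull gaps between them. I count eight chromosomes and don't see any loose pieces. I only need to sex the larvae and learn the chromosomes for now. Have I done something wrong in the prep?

No, that is just how a good prep should look. Sister chromatids stay together in heterochromatin after the euchromatic arms have parted, and the Y is almost entirely heterochromatic. Its bright bands are AT-rich satellite blocks that fluoresce strongly with DAPI, and the dull gaps are normal, weakly staining regions of an intact chromosome.

To learn the set, work through each spread in this order:

1. Find the two tiny fourth chromosomes, which appear as bright dots and sometimes hide beside a larger chromosome.
2. Pick out the four large V-shaped autosomes, the second and third pairs. Their sisters stay joined around the centromere, and chromosome 3 is usually slightly larger.
3. Look at the remaining two. The X is a rod with its centromere near one end, joined through the heterochromatin there and splayed at the other end. Two of these mean a female, while one plus your banded, closely paired Y means a male.

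Check three to five complete spreads per brain, favouring those with longer chromosomes, where the bands are clearest. You can also test yourself by sexing the larvae before dissection, since male gonads show as large clear ovals in the fat body about two thirds of the way back, and female gonads are much smaller.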